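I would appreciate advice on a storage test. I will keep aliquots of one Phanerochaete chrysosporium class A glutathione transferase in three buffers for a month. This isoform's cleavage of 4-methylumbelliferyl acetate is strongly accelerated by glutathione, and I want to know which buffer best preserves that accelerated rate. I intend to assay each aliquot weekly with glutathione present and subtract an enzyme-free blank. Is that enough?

Yes, go ahead. Assaying only with glutathione causes trouble when you are searching this class for esterases, because some isoforms cleave the ester slowly without it and become undetectable with it. Such searches need both conditions, separately blanked. You have one strongly accelerated isoform, and its accelerated rate is exactly what you want to track.

Keep glutathione in the blank, since it cleaves the ester itself. Dilute the enzyme enough that the substrate does not run out within minutes, measure initial slopes, and choose the buffer that retains the largest fraction of its starting net rate.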